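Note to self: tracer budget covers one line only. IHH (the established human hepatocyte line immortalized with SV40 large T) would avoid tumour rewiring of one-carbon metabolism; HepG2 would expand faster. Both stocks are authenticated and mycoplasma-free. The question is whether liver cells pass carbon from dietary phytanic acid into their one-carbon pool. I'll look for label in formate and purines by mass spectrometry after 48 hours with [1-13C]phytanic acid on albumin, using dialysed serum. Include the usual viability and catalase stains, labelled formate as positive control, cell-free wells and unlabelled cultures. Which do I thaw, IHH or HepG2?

Alpha-oxidation releases carbon 1 of phytanic acid as formyl-CoA, which becomes formate, so the label is correctly placed but supplies only one carbon per molecule. A tolerable dose of about 25 µM in 2 mL provides 50 nmol, against roughly 800 nmol of serine in ordinary medium. Dialysing the serum does not remove that serine. Making a million new cells takes on the order of 100 nmol of one-carbon units for purines, and formate overflow adds further dilution.

If a tenth of the tracer is oxidized, 5 nmol enters a turnover of a few hundred, giving enrichment of around one or two percent. Natural carbon-13 already contributes an M+1 signal of about 11% in ATP. The increment is measurable against unlabelled cultures, but a tenfold fall in alpha-oxidation could bury it. By comparison, a twofold increase in one-carbon turnover would only halve it. Capacity to release the label is therefore the first requirement.

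That capacity depends on phytanoyl-CoA hydroxylase, a specialized peroxisomal enzyme whose activity cannot be assumed to survive immortalization. The planned controls would miss its loss. Catalase reaches peroxisomes through PEX5, whereas the hydroxylase also needs PEX7, so normal catalase staining establishes neither its import nor its expression. Labelled formate enters downstream of the entire pathway, and authentication establishes only identity. IHH could thus pass every control and still give a negative that says little about liver. This is a risk rather than a demonstrated defect, but HepG2 is a standard host for peroxisomal metabolism and does oxidize phytanic acid.

The compensating advantage of IHH is probably small. Large T disables p53 and Rb, driving proliferation and nucleotide synthesis, so these cells also lack the one-carbon economy of resting hepatocytes. Tumour rewiring in HepG2 may alter the fraction contributed by phytanate, but the question is whether transfer occurs at all, and the cell-free wells account for label released without cells.

HepG2 is the line to thaw.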